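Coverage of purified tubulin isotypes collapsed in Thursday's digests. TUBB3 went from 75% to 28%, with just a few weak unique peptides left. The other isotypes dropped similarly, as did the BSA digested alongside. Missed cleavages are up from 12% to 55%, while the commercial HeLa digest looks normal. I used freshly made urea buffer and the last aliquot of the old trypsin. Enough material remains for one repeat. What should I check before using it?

Check the trypsin first. Poor BSA coverage and 55% missed cleavages show that digestion failed, and the normal HeLa clears the LC-MS. The old aliquot is my best bet, but the new buffer could do the same if its pH was wrong or the urea wasn't diluted enough.

Measure the pH of a mock digest with everything added, aiming for about 8, since TCEP hydrochloride can acidify a weak buffer. Also confirm that urea was below 2 M when the trypsin went in.

Then digest BSA with new trypsin in both Thursday's buffer and a remade batch. If both work, the old trypsin or a one-off dilution slip was responsible. If only the remade batch works, it was the buffer. If neither does, try ammonium bicarbonate without urea and review the reduction and alkylation.

Commit the tubulin only once BSA is back near 12% missed cleavages. Dilute to 1 M urea with 50 mM ammonium bicarbonate, add the tested trypsin at 1:50 by weight, and digest overnight at 25 to 37 °C. Avoid heating concentrated urea, which causes carbamylation. A three-hour Lys-C predigestion adds insurance.

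Keep whatever remains of Thursday's digests. Bringing them back to pH 8 with low urea and adding fresh trypsin may rescue them without touching your reserve.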